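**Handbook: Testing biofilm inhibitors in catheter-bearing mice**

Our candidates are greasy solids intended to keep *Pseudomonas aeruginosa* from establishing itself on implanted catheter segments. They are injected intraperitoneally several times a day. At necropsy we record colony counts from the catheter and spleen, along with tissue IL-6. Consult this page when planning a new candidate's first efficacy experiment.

Bacterial counts and cytokines respond to solvents as well as drugs. Ordinary PEG400 strengths inhibit *Pseudomonas*, and 5% DMSO/40% PEG400 can lower both readouts from a remote injection site.

1. Put inactivity ahead of dissolving power and try aqueous cyclodextrin, since solvent-matched controls cannot restore disease that the solvent has removed.
2. Give infected mice either blank vehicle or equal-volume saline under your planned regimen, because evidence from burn infections may not transfer to catheters.
3. Reject any vehicle whose effect is substantial beside the anticipated benefit, since it could conceal a useful candidate.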